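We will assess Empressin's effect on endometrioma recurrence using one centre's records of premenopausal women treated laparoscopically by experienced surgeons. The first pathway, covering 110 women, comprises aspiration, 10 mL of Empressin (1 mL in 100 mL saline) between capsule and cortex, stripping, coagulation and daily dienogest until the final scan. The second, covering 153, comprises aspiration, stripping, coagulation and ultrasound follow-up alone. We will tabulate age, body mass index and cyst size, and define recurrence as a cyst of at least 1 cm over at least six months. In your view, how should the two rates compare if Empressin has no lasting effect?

Let's write the two pathways side by side and cross out Empressin, since we are supposing it has no lasting effect. Both groups have aspiration, stripping and coagulation. One then takes dienogest every day until the final scan, while the other receives no hormonal suppression.

Now we ask what the scan responds to. It detects a persistent cyst of at least 1 cm, which requires residual or new endometriotic tissue to grow and bleed. Dienogest suppresses ovulation, lowers oestrogen stimulation and acts directly on that tissue. It is given after surgery precisely to prevent recurrence, and because these women are still taking it when scanned, we also miss any rebound after stopping.

Is that effect large enough to matter? Continued postoperative suppression commonly cuts recurrence by more than half. As a rough illustration, if 20 to 30% of untreated women had a recurrence over a few years, we might expect around 5 to 10% on dienogest. The actual figures depend on adherence and follow-up, but the gap could easily equal anything we hoped to get from the injection.

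We could also have imbalances in age, body mass index or cyst size. They would need to be substantial to rival dienogest, and we can inspect and adjust for them. We cannot do that for dienogest, because every Empressin patient receives it and no comparison patient does. Even perfectly matched baseline tables would leave the two treatments inseparable.

So we should expect clearly lower recurrence in the 110 women on the Empressin pathway, even if Empressin does nothing lasting. These records can compare the two complete pathways only. To isolate the injection, we need women treated with and without it under the same postoperative hormone regimen and scan schedule, ideally by random allocation.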